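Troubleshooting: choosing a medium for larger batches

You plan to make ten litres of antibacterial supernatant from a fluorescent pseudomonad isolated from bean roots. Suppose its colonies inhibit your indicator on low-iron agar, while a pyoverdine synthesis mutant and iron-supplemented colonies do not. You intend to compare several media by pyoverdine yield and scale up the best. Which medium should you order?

Ranking media by pyoverdine could leave you with ten litres of bright but inactive liquid. Cells can make normal amounts of it with no detectable antimicrobial activity. The mutation and the iron also shut down the same pathway, so they do not confirm each other. In Pseudomonas putida W15Oct28, both abolish antagonism that pyoverdine alone cannot explain, probably because a separate antimicrobial depends on that pathway. Check your isolate before ordering.

1. Grow small cultures in low-iron media, including M9-glucose and casamino acids. Measure pyoverdine, and compare extracts from equal culture volumes on the same indicator agar.
2. Apply purified pyoverdine at the producer's level, alone and beside the mutant, with iron-loaded and solvent controls. Credit iron sequestration if it reproduces the zone alone and iron loading removes the effect.
3. If it falls short, fractionate wild-type and mutant supernatants in parallel and assay everything, including the most hydrophobic fractions and the aqueous phase.

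For now, record only that inhibition requires the gene and low iron. Order the medium that gives the most measured inhibition per litre.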